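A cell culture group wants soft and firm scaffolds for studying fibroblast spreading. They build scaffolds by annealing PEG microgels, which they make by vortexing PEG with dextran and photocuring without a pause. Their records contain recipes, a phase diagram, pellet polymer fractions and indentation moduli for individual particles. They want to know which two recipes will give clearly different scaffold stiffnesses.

Stiffness comes from the network present at curing. At equilibrium, droplets would contain PEG at the tie-line endpoint, Pt. Vortexing appears to pull their composition toward the overall concentration, P, and immediate curing preserves that state. Pellet polymer fraction therefore follows approximately a + bP, and ranking by Pt can misorder recipes. Use only promptly cured batches, since extended standing raises that fraction.

Relative phase volume matters too, possibly through cross-linker partitioning. With Pb denoting PEG in the dextran-rich phase, conservation of PEG gives a dextran-rich to PEG-rich mass ratio of (Pt − P)/(P − Pb). Converting with approximate densities gives the volume ratio:

VR = [(Pt − P)/(P − Pb)] × (1.0/1.1).

Fit modulus = c + dP + eVR, including batches that vary dextran at fixed P, and test predictions on omitted recipes. Expect high P with low VR to be firmest. Choose candidates at least twofold apart in P, both safely biphasic with excess dextran-rich phase.

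This reasoning rests on few formulations, around 2.2–5.3% PEG and 22–39% dextran, and particle moduli scatter widely. Confirm the contrast by scaffold rheology before seeding cells.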